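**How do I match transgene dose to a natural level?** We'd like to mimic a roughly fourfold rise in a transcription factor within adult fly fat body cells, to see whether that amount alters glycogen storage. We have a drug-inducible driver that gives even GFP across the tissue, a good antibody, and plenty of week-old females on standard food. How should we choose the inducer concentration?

**Best answer**

Your target is a level inside each cell, while the handiest readouts are sums over a population. A sum can look modest even when some contributors are extreme, because the others dilute or offset them. Silk spectroscopy has an example: one signal can suggest that aligned helices have no preferred direction, probably because two kinds of helix contribute oppositely.

Your risk is the diluting sort. Imagine raising the drug until a blot reads fourfold, with only a quarter of the cells responding. Those would be at thirteenfold and the rest at baseline. You would attribute the glycogen result to a natural dose that hardly any cell had received.

GFP tells you where the driver works, but another protein under that driver may build up in just a minority of cells. Nobody knows how common this is, so titrate with staining alongside your blots. At each concentration, stain the factor, locate all cells with a nuclear dye, and measure intensities without saturation. If the population rises as one, choose the dose that blots at fourfold. If it splits, count the fraction f above a cutoff from uninduced flies. Assuming the rest are unchanged, aim for a blot ratio of 1 + 3f, confirm against the images, and score glycogen in responding cells separately.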